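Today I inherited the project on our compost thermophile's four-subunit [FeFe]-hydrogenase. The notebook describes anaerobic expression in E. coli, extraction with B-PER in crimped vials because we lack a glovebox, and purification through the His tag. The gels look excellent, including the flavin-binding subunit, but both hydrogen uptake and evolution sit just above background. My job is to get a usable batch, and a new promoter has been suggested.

I will change the lysis first, because detergent extraction can leave these complexes purifiable yet almost dead. I will sonicate below 10 °C in buffer with 1 mM DTT and 2 mM FMN, then compare activity per milligram with the old batch. Lacking a glovebox need not stop me, since nitrogen-saturated buffers and argon flushing can suffice. The evidence is slim and the cause unsettled, so I am changing buffer and lysis together. Resin permitting, I will also try with and without fresh dithionite. The promoter can wait.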